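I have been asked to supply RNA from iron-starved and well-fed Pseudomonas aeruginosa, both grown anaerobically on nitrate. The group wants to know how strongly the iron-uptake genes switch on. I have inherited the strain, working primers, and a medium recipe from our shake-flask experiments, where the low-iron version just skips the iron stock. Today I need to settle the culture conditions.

Nitrate respiration is the detail that matters, because it demands a lot of iron. That may be why skipping the stock leaves cells nearly stalled, with PrrF and pvdS close to baseline. Pre-starving them is unlikely to help. I need calprotectin, which binds Fe(II) in complete medium yet lets cells grow and strongly induce both transcripts.

Both sets will get nitrate at 10 mM, calcium at 1 mM, Fe(II) at 5 µM, zinc at 6 µM, manganese at 0.3 µM, and copper and nickel at 0.1 µM each. One gets 10 µM calprotectin, and the other gets buffer. I'll seed replete cells at OD600 0.05 into oxygen-purged, stoppered, acid-washed vials for about 8 hours at 37°C.

Success means growth plus higher PrrF, feoB, and phuR, whatever the cellular iron content. I'll watch znuA and mntH2 for effects on other metals. Not every lab sees the same behavior, so first I'll try 0, 10, and 20 µM, keeping the lowest dose that induces PrrF with viable counts still increasing.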